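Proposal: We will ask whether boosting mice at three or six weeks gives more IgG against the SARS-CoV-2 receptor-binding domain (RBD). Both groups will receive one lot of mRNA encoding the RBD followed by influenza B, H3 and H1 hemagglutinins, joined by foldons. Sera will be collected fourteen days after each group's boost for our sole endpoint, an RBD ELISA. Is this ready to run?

Review: Unequal time for antibodies to wane would be the usual objection, but both bleeds follow the boost by fourteen days.

I also considered the shared chain, since an antigen's performance can depend on what precedes it. Behind the RBD, B hemagglutinin can elicit weaker inhibition titers despite foldons, probably because it needs a free N-terminus, and H3 can suffer too. A vaccine intended to cover influenza should therefore have B first and the RBD last.

For that loss to mislead you, however, an influenza response would have to enter your comparison. You measure only RBD binding, which is similar with the RBD at either end, and the construct is identical between groups. Keep the existing lot and run both schedules as written.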